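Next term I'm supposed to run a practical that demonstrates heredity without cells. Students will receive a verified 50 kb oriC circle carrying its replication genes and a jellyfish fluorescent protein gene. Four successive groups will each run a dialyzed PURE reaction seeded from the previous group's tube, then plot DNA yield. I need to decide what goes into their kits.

Each point on the class plot comes from DNA inherited from the preceding tube, including any unwanted products. In ordinary buffer, smaller DNA species show up after about two rounds, so the later groups would inherit a mixture. Dextran suppresses them for a series of this length. I'll therefore supply both the reaction mix and the dialysis buffer with 8% (w/v) dextran 200,000. Every group will run a 0.5% agarose gel, look for smaller bands, plot the full-length supercoiled yield, and seed the next reaction at 50 pM.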